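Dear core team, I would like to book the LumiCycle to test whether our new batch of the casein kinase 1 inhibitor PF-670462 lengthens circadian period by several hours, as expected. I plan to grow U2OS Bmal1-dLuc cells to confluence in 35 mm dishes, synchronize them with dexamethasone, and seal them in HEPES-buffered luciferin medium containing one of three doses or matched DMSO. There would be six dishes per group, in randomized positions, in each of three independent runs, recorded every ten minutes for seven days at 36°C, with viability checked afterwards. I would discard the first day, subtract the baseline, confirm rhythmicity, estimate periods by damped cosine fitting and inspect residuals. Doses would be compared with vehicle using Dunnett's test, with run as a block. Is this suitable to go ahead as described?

The readout here is the spacing between peaks, so I am looking for anything in the dish that could alter timing, or appear to, other than casein kinase 1 inhibition. I start with the compound itself, since small heterocyclic molecules sometimes inhibit or stabilize firefly luciferase. That would change brightness, and a longer-lived reporter could blunt or delay the peaks, but it would not add hours to every successive cycle. Luciferin is shared by all groups, and its slow decline is largely handled by baseline subtraction and the damping term.

DMSO can nudge period, but it is matched. Dexamethasone alters much transcription besides resetting the clock, yet every dish receives it, and discarding the first day removes most of the acute response. HEPES can generate peroxide in illuminated medium containing riboflavin, which matters little in a dark instrument. Sealing grease could absorb some inhibitor, although it sits at the rim with little contact with the medium. The seal also limits evaporation that would otherwise concentrate the drug, and temperature compensation makes small differences around 36°C unimportant beside the expected effect.

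I next wonder whether the highest dose could harm the cells or flatten the rhythm until a fitted period becomes meaningless. The viability check, rhythmicity check and residual inspection address that, and two lower doses remain informative. Even at a period of roughly 32 hours, six usable days contain about four and a half cycles, enough to resolve a shift of several hours. Baseline subtraction is unlikely to manufacture such a shift, because the treated peaks would visibly drift away from the vehicle peaks in the raw traces. Activity against other kinases would matter for a claim about mechanism, but you are only asking whether this batch behaves as expected.

I am confident that the risk of a misleading result is low, because each concern is either too small or already covered by your design. Please go ahead with the booking as described.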